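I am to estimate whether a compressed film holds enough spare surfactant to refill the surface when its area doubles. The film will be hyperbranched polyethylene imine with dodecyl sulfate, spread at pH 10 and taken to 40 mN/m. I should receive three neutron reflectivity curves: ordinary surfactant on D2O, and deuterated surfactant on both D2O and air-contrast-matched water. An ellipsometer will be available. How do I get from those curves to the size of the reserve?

Doubling the area takes another monolayer's worth of surfactant, so my answer rests on the coverage of polymer-wrapped patches underneath. In this system at this pressure, deuterated surfactant on D2O resolves none, whereas the other two combinations jointly fit roughly 40%. Forcing one structure on all three could distort the reserve.

I will share thicknesses and monolayer parameters, bound polymer included, and keep chains and headgroups equimolar. First I fit a common coverage. Then I free each curve in turn, allowing zero. If sharing does about as well, I keep it.

If one release clearly helps, I retry sharing with other plausible polymer profiles and proton exchange fractions, because an extra parameter could be covering for a bad model. Only if the misfit survives do I separate that curve. For deuterated surfactant on D2O, that means letting both the patches and the polymer beneath them reach zero while tying their volume fractions across the other two. That curve then stops constraining the patches, and I report its zero as "no structures resolved."

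Before claiming that the films really differ, I need ellipsometry, an optical measure of surface material, on repeat films of each composition at 40 mN/m. I subtract each bare liquid's signal and average over time. A reproducible shift matching the fitted change supports a difference. Matching signals point to my model or that curve's sensitivity. Scatter as wide as the expected shift allows no claim.

My labmate asks, "Why would one curve miss the patches, and does the reason change your plan?"

The cause is unsettled. Deuteration may alter how much forms, or the patches may be hidden, since deuterated surfactant nearly matches D2O and leaves mainly their poorly determined polymer to be seen. The fitting sequence is the same either way. I will divide patch surfactant per area by monolayer surfactant per area, compare that ratio with one, and state which compositions support it.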